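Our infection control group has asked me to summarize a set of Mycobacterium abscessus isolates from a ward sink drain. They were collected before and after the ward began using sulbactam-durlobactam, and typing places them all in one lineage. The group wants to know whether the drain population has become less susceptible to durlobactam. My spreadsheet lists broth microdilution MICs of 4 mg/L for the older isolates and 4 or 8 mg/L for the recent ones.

Writing "no change" could give false reassurance. Durlobactam resistance in this species, particularly from PonA1 loss, can lift the agar MIC more than sixteenfold while broth moves one dilution at most. I will test old and recent isolates together with a susceptible reference on 7H10 agar, using doubling concentrations from about 1 to at least 128 mg/L, and read growth after five days. An independently repeated rise of at least fourfold will count as reduced susceptibility. The evidence comes from one laboratory background, but until I have checked these isolates on agar, the question stays open.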